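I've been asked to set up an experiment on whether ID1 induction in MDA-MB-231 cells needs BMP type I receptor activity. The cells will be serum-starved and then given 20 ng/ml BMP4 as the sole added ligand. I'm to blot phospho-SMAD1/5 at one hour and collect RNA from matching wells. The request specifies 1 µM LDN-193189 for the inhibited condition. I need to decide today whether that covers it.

When does this drug fall short? I remember that it leaves some SMAD1/5 phosphorylation in these cells when TGF-β is the stimulus. For that job I would add 0.25 µM SB-431542, however good a BMP4 control looked.

My wells get only BMP4, though, and 1 µM LDN-193189 blocks BMP4-induced SMAD1/5 phosphorylation in this very line. There is no TGF-β treatment for a second inhibitor to deal with. I'll set up vehicle, BMP4, inhibitor, and BMP4 with inhibitor, and use LDN-193189 by itself as requested.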